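Molar salt won't dislodge the inhibitor that human UDP-glucose dehydrogenase picks up when it is made in bacteria. Neither will dialysis. So your apparently pure enzyme starts sluggishly, and you blame the protein, since you never added any inhibitor.

Now take TRPM2, an ion channel that calcium drives into an inactive state. After an ordinary calcium-free wash, the human channel stays shut, probably because traces of calcium hold it there. A stronger calcium binder allows partial recovery. In both cases, leaving something out of the recipe hasn't kept it out of the experiment.

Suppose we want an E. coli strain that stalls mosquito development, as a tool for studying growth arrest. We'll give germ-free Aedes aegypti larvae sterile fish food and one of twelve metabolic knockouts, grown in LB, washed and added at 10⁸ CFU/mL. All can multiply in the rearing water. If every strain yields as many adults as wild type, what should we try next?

Our deprived animals would receive a great deal of material prepared under conditions of plenty. Such material can bring along the very thing we meant to withhold. The enzyme brings cargo from its host, and these bacteria bring nutrients from their broth. Larvae digest them, which probably makes up for a missing pathway. At 10⁸ CFU/mL a substantial defect can vanish entirely, and we would discard a useful strain.

A better wash won't help us, because the cells themselves are food. Instead, rescreen all twelve from about 10³ CFU/mL, so that nearly all the bacteria grow on the larval diet. Confirm that wild type supports development there, and keep rations identical. Count bacteria in the water and in washed larvae to identify poor growers, and run 10⁸ alongside to see whether it rescues any stalled development.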